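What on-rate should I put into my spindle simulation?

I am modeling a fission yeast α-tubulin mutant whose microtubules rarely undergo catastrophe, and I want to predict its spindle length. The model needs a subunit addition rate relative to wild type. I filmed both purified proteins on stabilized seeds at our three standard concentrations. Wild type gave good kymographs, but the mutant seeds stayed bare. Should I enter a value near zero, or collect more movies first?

Most people would first add more mutant, but it may already be assembling away from the seeds, so bare seeds cannot justify zero. Titrate pure mutant to well below the wild-type range. If growth appears, fit rate against concentration and scale your on-rate by the mutant-to-wild-type slope ratio, even if the ranges never overlap.

Failing that, test a 1:1 mixture with wild type against pure wild type at identical totals, confirming that the wild-type half alone gives no growth. Those rates describe the mixture and cannot supply your pure-mutant parameter.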